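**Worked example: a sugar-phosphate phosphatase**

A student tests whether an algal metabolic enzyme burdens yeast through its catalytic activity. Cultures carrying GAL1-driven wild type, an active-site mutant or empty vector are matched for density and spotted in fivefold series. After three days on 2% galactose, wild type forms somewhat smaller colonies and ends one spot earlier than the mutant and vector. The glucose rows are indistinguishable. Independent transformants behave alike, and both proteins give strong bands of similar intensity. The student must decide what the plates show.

The wild-type enzyme causes only a mild defect even at full induction. Expression on glucose is lower by orders of magnitude, so leak from the repressed promoter is far too small to matter for this protein.

A different reading is needed for highly potent enzymes. Their basal expression can inhibit growth on glucose, while induction can make a mutant with slight residual activity appear as harmful as wild type. Glucose may then offer the only useful comparison. Here the fully active enzyme is barely inhibitory at high abundance, and the induced mutant grows like the vector.

The conventional analysis therefore applies. Use the even glucose rows to confirm comparable plating, and compare the constructs on galactose with the vector as reference. A displacement of k spots corresponds to about 5^k-fold, making this roughly a fivefold effect, although a single step is a coarse estimate. Similar band intensities argue against poor expression as the reason the mutant grows. The student should report a modest overexpression defect that depends on catalytic activity.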